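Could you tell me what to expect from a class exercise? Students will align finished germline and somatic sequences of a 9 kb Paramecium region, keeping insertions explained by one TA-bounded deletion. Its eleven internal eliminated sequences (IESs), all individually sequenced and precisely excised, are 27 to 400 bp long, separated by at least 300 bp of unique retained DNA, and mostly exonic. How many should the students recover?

With any pass-or-fail rule, I first ask whether some true cases lack what it demands. Dividing fishing tracks only at positions recorded in port, for instance, merges two trips whenever the transmitter stays silent between them.

An aligner also needs a visible separator. When only a few retained bases lie between two IESs, it cannot anchor there and reports one insertion. Deleting that in one piece loses the spacer, so the filter rejects both elements.

Your shortest separator is 300 unique bases, which is ample anchorage. Each IES will get its own gap, and each gap is just the kind the filter was designed for. Expect all eleven. Have the students realign locally, consider equivalent gap placements as usual, and apply the filter unchanged.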